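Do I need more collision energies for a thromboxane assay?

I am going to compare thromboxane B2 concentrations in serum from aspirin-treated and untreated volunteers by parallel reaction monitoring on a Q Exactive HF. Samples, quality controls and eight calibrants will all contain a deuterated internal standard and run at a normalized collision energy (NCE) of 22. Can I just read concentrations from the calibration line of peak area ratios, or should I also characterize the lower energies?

You can read them from the calibration line.

Low settings become an issue when you are mapping how a spectrum changes with collision energy. On the Q Exactive HF, lipid mediators often keep almost the same relative ion intensities below about NCE 18. Someone who samples that region closely can waste standard on duplicates, and a curve fitted across it can misstate the intensities there.

Your samples and calibrants all run at a single setting. Whatever fraction of thromboxane B2 turns into your quantifier ion at NCE 22 is already built into the calibration slope. The line relates response to concentration, and you never predict a spectrum at another energy, so behavior at lower settings doesn't enter the calculation.

Integrate the analyte and internal standard peaks, take their area ratio, and regress the calibrant ratios against concentration with your normal weighting. Apply your usual quality control criteria, calculate the serum concentrations and compare the two groups. Run the batch at NCE 22 as planned.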